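A hasty reader sees JNJ303 lengthen a zebrafish heart's action potential and credits IKs, the potassium current that it blocks in mammals. Yet the drug barely touches the fish channel. The delay probably comes from some unidentified target, so that reading inflates the importance of IKs.

Or take GsMTx-4, used to block force-sensitive channels as clots form. It also inhibits P2X1, an ATP receptor that helps clots grow. Compare it with solvent alone, and you may charge both losses to force sensing. In each case, the drug's label is being asked to explain everything that the drug does.

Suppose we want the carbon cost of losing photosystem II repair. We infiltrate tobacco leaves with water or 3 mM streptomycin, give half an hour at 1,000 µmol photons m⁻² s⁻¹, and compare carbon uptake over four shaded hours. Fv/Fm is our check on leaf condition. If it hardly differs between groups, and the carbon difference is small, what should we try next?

More replicates would sharpen the difference without telling us what caused it. Repair is our labelled target, and zeaxanthin removal corresponds to the overlooked receptor. Lingering zeaxanthin can divert light into heat, so we might charge its cost to unrepaired reaction centres.

Streptomycin slows zeaxanthin epoxidation in these leaves even with Fv/Fm unchanged, although the epoxidase is encoded in the nucleus. Unlike the platelet drug, it appears to act indirectly, possibly through stalled repair itself, so a more selective inhibitor might not help. Measure the pigments next. Freeze tissue from both groups before light, after light and throughout recovery, and determine de-epoxidation by HPLC. Replicate enough to resolve ten percentage points before assigning any carbon loss to damage alone.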